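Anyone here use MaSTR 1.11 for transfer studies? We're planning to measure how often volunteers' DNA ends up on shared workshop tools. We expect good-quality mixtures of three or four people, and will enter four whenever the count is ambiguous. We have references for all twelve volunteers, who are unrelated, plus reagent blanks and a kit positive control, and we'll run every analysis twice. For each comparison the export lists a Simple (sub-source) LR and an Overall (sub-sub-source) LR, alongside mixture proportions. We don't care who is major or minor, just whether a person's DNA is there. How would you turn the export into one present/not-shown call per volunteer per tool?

A likelihood ratio compares how well two propositions explain the peaks. At sub-source level, the proposition is that the volunteer contributed anywhere in the mixture. At sub-sub-source level, it is that they are one particular component, such as the major. Your question is the sub-source one, so the obvious choice is the Simple column, with mixture proportions playing no part in the call.

That choice assumes the label matches the calculation. The names give some reason for doubt, because “Overall” sounds like a value combined across contributor positions, yet it is paired with the term for a single position. I cannot establish from the names which calculation version 1.11 puts where. The arithmetic can distinguish them, however. With equal weighting, the any-position LR is the average of the position-specific LRs, so for someone who fits only one component it is about a third or a quarter of their best value. Confusing the two would inflate borderline results, and duplicate runs would simply repeat the error.

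The other risks are better covered. Unrelated volunteers remove the main concern about extensive allele sharing, blanks monitor reagent contamination, and repeat analyses expose sampling variation in the software. Entering four for a true three-person mixture can give weak support to non-contributors, but a threshold well above one limits the effect on your calls.

Before scripting the calls, look at one mixture with a clear major donor and compare that person's two values. If they differ by about the number of contributors, use the column holding the smaller value throughout, whatever its name. If they do not, ask the vendor which column averages over positions and use that. Then fix a threshold in advance, with 10,000 a reasonable choice for hundreds of comparisons, and call a volunteer present when both runs reach it and the controls pass. Record everything else as not shown, which leaves open a contribution too small to demonstrate.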